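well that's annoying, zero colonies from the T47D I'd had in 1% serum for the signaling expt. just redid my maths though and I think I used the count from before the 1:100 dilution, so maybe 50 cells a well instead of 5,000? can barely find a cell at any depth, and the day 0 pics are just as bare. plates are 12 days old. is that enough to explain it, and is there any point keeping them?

Yes, that's enough. Even at a few percent efficiency, 50 cells would give only a colony or two, and the bare day 0 pictures point to seeding rather than the 1% serum. Twelve days is early for T47D, but waiting won't give usable numbers, so bin them and replate.

1. Count the final suspension and seed 5,000 viable cells per well, adding a 10,000 set as insurance.
2. Include cells from full serum, since days in low serum may reduce colonies even in full-serum agar.
3. Keep the agar at 37 to 40°C when adding cells, and check that day for single cells throughout the layer.
4. Feed twice weekly and score at three to four weeks.

If you have no pretreated cells left, start those today, since they're the holdup.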